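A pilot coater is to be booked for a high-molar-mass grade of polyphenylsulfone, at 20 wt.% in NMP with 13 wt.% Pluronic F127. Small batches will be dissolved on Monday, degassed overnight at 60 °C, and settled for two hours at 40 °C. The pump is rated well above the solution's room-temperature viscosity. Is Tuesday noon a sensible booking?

Longer chains raise fears about pumping, but the pump has capacity to spare. The timetable's weak point is that it counts warm waiting as progress towards uniformity. In a mixture that heat separates, extra hours bring no such progress.

The 40 °C stage may thus deliver a cloudy feed and waste the booking. In the one grade for which evidence exists, 20 wt.% polymer with 10–15 wt.% F127 stays two-phase from 20 °C to about 200 °C. It clears after a spell near −16 °C and a return to room temperature, where demixing is sluggish enough to permit casting.

A different grade may shift that boundary, so test a separate trial batch in an earlier week, before booking. Hold sealed aliquots warm and at ambient, and chill another overnight before letting it recover unheated. If only that one clears, time how long it stays clear. Then chill the degassed batch on Tuesday night, allow a few hours to reach 20–25 °C, and book Wednesday afternoon with the coater's heaters off.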